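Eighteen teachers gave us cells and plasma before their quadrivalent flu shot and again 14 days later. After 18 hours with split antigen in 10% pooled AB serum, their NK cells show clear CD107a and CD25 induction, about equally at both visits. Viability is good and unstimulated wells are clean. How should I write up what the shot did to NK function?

Such matching responses arise because both visits borrow the same anti-influenza IgG from your serum. CD25 follows that IgG and type I interferon, with no measurable reliance on IL-2.

Before writing, assay CD107a on day 0 cells with each teacher's earlier and later plasma, never pooling vaccine types. Shots can increase this response, but experience varies between labs, so confirm the sign yourself.

Then assess the cells through antigen-induced IFN-γ, day 14 minus day 0, using your serum lot with and without protein G depletion. Report cytomegalovirus carriers separately, since they gain little.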